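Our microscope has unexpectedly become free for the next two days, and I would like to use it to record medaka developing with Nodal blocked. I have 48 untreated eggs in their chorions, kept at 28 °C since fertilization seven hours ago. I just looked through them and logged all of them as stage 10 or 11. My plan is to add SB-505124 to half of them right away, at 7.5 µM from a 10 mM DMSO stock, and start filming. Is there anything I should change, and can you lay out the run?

Your plan is sound, so dose them now. Immediate treatment is a problem when medaka have not yet reached the blastula stage, because SB-505124 has been reported to make such embryos disintegrate. Yours are at stages 10–11 and are already blastulae. Further delay would only bring them closer to gastrulation, by which time Nodal will have acted.

1. Free any eggs that are still clustered with forceps, without removing the chorions.
2. Have medium ready at 28 °C, made of 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
3. Prepare 16 mL of treatment solution. Multiplying 16 mL by 7.5 µM and dividing by the 10,000 µM stock concentration gives 12 µL of stock. Prepare another 16 mL with 12 µL of DMSO for the controls.
4. Place two eggs in each well of a 24-well plate. Draw off the carried-over liquid, then give twelve wells 1 mL of inhibitor solution each and the other twelve 1 mL of control solution. These solutions stay on for the entire recording.
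5. Hold the plate at 28 °C and capture each well every 5 minutes, from about 8 until about 45 hours after fertilization.
6. Compare the groups from late segmentation onward. They may look alike before that, since the large yolk, oil droplets and filaments make abnormalities difficult to see.

The treated embryos should stay whole while lacking somites and showing severe central nervous system defects, often with cyclopia. Record any that disintegrate apart from those with the phenotype.

There is no need to raise the dose to get through the chorion. However, 7.5 µM is a working value with support from only one laboratory and strain, so use this plate to confirm it for your fish. If the embryos are healthy but only mildly affected, adjust the concentration next time and start at the same stage as today.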